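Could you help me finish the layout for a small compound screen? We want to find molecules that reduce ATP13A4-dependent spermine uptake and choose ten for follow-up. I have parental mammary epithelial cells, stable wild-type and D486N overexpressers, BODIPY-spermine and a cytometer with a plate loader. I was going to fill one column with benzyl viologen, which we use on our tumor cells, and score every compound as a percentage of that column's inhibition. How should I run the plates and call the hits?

Change your positive control to methylglyoxal bis(guanylhydrazone), or MGBG, given at 10 µM for 30 minutes before the probe. It is a spermidine analog that competes for uptake. Benzyl viologen may work on native uptake in your tumor cells and still have no effect on uptake driven by overexpressed ATP13A4. Your control column would then match vehicle, and every score would have a denominator close to zero.

1. Start with a pilot plate carrying all three lines with vehicle, MGBG or benzyl viologen (1 mM for 90 minutes). The overexpression evidence is limited to one cell background, so confirm that MGBG lowers your wild-type signal and leaves the other two lines about the same.

2. Make the medium with heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, since it also inhibits nitric oxide synthase, which supports endosomal uptake.

3. On each screening plate, pretreat wild-type and D486N cells with vehicle, MGBG or a test compound. Add 1 µM BODIPY-spermine for two hours, wash, and record mean fluorescence. Subtract the background of unlabeled cells.

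4. Include a viability dye and avoid long incubations, because overexpressers are sensitized to MGBG. Don't substitute excess unlabeled spermine, as roughly 1 µM can halve their viability within a day.

5. Score each treatment as 1 − (wild-type treated − D486N treated)/(wild-type vehicle − D486N vehicle). This anchors full inhibition to the dead mutant. Use MGBG to show that each plate can detect inhibition, but don't define it as 100%, since its block may be incomplete. Titrate within tolerated doses if you need a wider window.

6. Retest the highest-scoring compounds that preserve viability, and choose your ten from those that repeat.

Describe the hits as inhibitors of ATP13A4-dependent uptake, because this assay cannot show that they bind the protein. MGBG itself is not specific and also inhibits S-adenosylmethionine decarboxylase.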